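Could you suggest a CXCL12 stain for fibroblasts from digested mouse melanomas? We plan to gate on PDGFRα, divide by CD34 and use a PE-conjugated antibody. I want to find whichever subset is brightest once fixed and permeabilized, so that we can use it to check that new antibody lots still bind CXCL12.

You will be reading a sticky, secreted protein as one number per cell, and measurements like that count outside material as inside. Similarly, stray cells lying on a cultured epithelium get scored as members of the sheet, exaggerating reporter delivery to it. In your tissue, CD34-low fibroblasts hold most of their CXCL12 on the surface, so identifying producers would take a surface-only stain and transcripts.

That error, though, requires a claim about where the protein is or who made it. You are making neither. Captured CXCL12 may well add brightness, but it is still the antigen you want your antibody to recognize.

Use the ordinary method. Give about four hours of brefeldin A, including digestion, then fix, permeabilize and stain alongside your usual background control. Choose the subset with the highest background-corrected median.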